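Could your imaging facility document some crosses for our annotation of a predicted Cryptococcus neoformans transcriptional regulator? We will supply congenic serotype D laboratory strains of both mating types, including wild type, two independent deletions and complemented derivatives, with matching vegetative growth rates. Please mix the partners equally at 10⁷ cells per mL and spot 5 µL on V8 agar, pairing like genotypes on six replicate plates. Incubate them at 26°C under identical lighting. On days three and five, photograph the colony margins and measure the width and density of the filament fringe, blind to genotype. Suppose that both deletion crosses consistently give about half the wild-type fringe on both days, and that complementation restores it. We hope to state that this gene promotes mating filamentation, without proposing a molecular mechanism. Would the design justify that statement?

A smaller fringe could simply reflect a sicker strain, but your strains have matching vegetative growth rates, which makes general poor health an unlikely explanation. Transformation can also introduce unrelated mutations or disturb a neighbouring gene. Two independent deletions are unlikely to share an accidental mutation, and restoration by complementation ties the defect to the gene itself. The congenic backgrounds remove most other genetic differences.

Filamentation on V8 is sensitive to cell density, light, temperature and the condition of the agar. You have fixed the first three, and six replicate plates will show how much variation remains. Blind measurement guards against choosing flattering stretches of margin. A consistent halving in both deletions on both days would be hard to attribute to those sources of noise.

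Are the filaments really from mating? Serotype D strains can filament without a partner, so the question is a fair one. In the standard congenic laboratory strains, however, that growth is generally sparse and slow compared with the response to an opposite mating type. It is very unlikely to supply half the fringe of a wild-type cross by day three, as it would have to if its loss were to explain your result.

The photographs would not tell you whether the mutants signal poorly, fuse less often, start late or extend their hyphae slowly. They would not even exclude the mutants starting early. Odd as that sounds, limited experimental findings suggest that a cross lacking a repressor can filament ahead of wild type and nevertheless end up with a weaker fringe around a dense spot. Why it happens is uncertain, and results are mixed between laboratories, so I would treat it as something to rule out for your gene. Your genetic controls cannot do that, because they tie the phenotype to the deletion without showing that a late margin reflects the strength of the response.

The design therefore does not yet support the word "promotes". We can supply what is missing by diluting the same mating mixtures equally and spreading them over V8-coated slides, so that the interior cells lie apart. We would score onset at about eight or nine hours, then compare interior fields of similar density at around 18 and 44 hours. Delayed and scarcer filaments would support your wording, while earlier and more plentiful ones would point to repression despite the halved fringe. Please hold the annotation until we have those images.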